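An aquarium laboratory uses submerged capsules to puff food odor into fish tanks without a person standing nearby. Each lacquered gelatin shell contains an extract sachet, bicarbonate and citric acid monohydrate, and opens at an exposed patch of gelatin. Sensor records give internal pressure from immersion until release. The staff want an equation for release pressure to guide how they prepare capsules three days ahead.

After a lag L, let pressure rise as r(t − L), while the wet patch's strength falls as S − kt. Equating them gives the burst pressure, P = r(S − kL)/(r + k).

Drying the acid, the obvious preservative step, removes water that drives the reaction. This lowers r and can lengthen L, potentially more than halving P. Therefore keep the monohydrate, and assemble and foil-seal at 15–19% relative humidity. If drying is unavoidable, reduce k by protecting the patch while pressure builds. The weakening is inferred, so check whether later bursts are weaker.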